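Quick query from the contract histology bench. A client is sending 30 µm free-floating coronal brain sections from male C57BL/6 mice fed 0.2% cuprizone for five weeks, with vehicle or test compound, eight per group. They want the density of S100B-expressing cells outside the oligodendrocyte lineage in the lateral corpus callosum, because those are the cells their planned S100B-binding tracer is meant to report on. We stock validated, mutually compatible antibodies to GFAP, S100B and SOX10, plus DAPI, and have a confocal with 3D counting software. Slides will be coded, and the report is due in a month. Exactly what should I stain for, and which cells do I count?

It helps to begin with why people usually pair S100B with GFAP. That pairing is meant to identify astrocytes, and it works where nearly all the S100B cells of interest are astrocytes with clearly traceable GFAP. Your client has defined a different population: every cell that expresses S100B and is outside the oligodendrocyte lineage. Requiring GFAP would drop cells with little of it, and a compound that calmed reactive astrocytes could then appear to remove cells the tracer would still bind.

S100B alone will not do either. Oligodendrocytes and their precursors can express it, and after five weeks of cuprizone, mature cells have been lost while precursors are accumulating. SOX10 marks the lineage across these stages, so it is the right exclusion marker. Dying oligodendrocytes could lose SOX10 and slip into your count, but most of that death happens earlier, and counting only intact nuclei deals with much of the remainder.

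Next, consider how crowded the lesion is. A microglial nucleus beside a bright astrocyte process can look positive in a flattened image, as can a cell containing swallowed debris. Confocal stacks let you check that the signal fills a cell body around its own nucleus, so another antibody is unnecessary. Poor SOX10 penetration would also create false negatives for the lineage, but validated antibodies in 30 µm floating sections give little reason to expect that. Coding already protects against scoring bias.

Stain for S100B and SOX10 with DAPI, leaving out GFAP. In 3D stacks from matched regions of the lateral corpus callosum, count each intact, SOX10-negative nucleus belonging to an S100B-positive cell body. Report these as S100B-positive, SOX10-negative cells per cubic millimetre, with one value per mouse. I am confident this measures the population the client asked for.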